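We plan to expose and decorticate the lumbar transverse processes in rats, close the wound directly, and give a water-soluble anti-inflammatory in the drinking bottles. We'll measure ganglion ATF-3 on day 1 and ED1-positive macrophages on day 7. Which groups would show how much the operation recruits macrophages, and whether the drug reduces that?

You want one control to represent both "no drug" and "just surgery". That goes wrong when the control's delivery system provokes the response too. In fusion experiments, a buffer-soaked collagen sponge can recruit macrophages to ganglia it probably doesn't touch, and they get blamed on injury because ATF-3 is up, although surgery alone raises it similarly.

That error requires a carrier in the wound. You close without one, and your controls will drink ordinary water, so they really have had surgery alone.

Randomise operated rats to medicated or plain water, with naive rats for baseline. Count ED1-positive cells per area in ganglion and nerve. Operated controls minus naive gives the operation's effect, and medicated minus operated controls gives the drug's.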